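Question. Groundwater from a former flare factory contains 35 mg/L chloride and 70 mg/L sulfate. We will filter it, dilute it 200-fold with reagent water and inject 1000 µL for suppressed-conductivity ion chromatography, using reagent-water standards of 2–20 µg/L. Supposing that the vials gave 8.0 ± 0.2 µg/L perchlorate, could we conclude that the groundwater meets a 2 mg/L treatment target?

Model answer. A large injection compared with clean standards can read low if enough background material enters with it. In undiluted drinking water, the tail of the major-anion peak can cost 30–50% of the perchlorate response near 1 µg/L, and more injected volume or less perchlorate makes matters worse. Reports are mixed, so narrow passes in such water need a recovery check.

Here, the injected liquid holds under 0.2 mg/L chloride and 0.4 mg/L sulfate, and perchlorate is well above 1 µg/L. Substantial dilution has removed the conditions for a serious loss. Multiply by 200 as usual, report about 1.6 mg/L, and conclude that the sampled water meets the target.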